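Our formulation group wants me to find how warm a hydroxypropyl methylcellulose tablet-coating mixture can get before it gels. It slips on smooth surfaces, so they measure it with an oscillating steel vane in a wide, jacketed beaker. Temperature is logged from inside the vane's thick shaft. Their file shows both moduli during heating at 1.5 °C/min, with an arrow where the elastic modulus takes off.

Heat has to travel from the jacket through the mixture and into the shaft. That is the same route it takes to a sensor inside a bob, so the logged temperature could trail the liquid and put the arrow too low. A net delay of 40 seconds would cost 1 °C at their rate.

This mechanism is only plausible, and findings from different labs conflict. My first job is therefore to repeat the run at 1.5, 1, 0.5 and 0.2 °C/min with a fine thermocouple immersed clear of the blades. Each run gets unheated mixture, because associations take a long time to come apart. The drift will show the direction of the error, and I will trust the onset only where the slowest runs coincide. A beaker this wide may need still gentler heating.

Even then, the arrow may mark associated chains in a mixture that has neither gelled nor demixed. I will hold at successive temperatures, sweep the frequency, and assign gelation where the phase angle is the same across frequencies.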